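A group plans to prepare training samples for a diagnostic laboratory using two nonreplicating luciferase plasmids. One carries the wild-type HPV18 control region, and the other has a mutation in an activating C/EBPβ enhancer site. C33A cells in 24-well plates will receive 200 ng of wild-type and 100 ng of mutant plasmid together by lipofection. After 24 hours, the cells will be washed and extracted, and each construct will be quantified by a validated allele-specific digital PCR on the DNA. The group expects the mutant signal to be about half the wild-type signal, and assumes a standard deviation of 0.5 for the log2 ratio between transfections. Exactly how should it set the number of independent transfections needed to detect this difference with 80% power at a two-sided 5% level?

Before we calculate anything, we should ask why the mutant signal would be half. An enhancer mutation can reduce luciferase expression, but we are counting DNA molecules, and weaker transcription doesn't remove templates. We are also adding 100 ng of mutant against 200 ng of wild type. With essentially equal plasmid sizes, we expect 100/200 = 0.5 from the input alone, which suits training samples with a known mixture.

Could anything shift that ratio? Differential replication is excluded because neither plasmid replicates. Transfection efficiency will vary, but both constructs share the well and the lipid complexes, so that largely cancels. Plasmid stuck outside the cells may survive washing, but it should carry the same ratio. The assay is validated, and a small enhancer change is unlikely to alter DNA persistence much in 24 hours.

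So we have one log2 ratio per transfection, with an expected mean of log2(0.5) = −1, to be tested against zero. That calls for a one-sample t test with a standardized effect of 1/0.5 = 2.

The normal approximation gives (1.96 + 0.84)²/2² = 1.96, or two transfections, but it assumes a known variance, and we will estimate ours from very few samples. We therefore need the noncentral t distribution. With four transfections, the noncentrality is 2 × √4 = 4 and the critical value on three degrees of freedom is 3.18, giving about 75% power. With five, these become 2 × √5 = 4.47 and 2.78 on four degrees of freedom, giving about 91%.

We should use five independent transfections, each with separately prepared complexes, and expect a ratio near 0.5. We can be confident in that number given the assumed standard deviation. We should report the result as recovery of the 2:1 DNA mixture, since it says nothing about enhancer activity.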